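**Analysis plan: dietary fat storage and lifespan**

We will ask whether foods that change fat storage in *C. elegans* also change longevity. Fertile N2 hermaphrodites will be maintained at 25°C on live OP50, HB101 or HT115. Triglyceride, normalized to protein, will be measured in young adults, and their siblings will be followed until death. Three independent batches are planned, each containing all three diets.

**Primary survival test.** HB101 and HT115 will each be compared with OP50 by the generalized Wilcoxon test in its Gehan-Breslow form, stratified by batch. This choice is fixed before data collection. Tests will be two-sided, with Holm correction for the two comparisons.

**Rationale.** In this system, both foods increase mean lifespan by approximately 15%. Their influence on mortality falls mainly before day 10 of adulthood, and the survival curves subsequently approach each other. Wilcoxon weights each death time by the number of worms at risk, which favours detection of an early difference. Logrank can fail to detect it at all. Sorting diets by logrank significance could thus lead us to claim, falsely, that fat changes while lifespan stays the same.

**Records and reporting.** Coded plates will be scored daily under censoring rules common to all diets. Every comparison will also carry a logrank result, given Wilcoxon's lower sensitivity late in life. We will present survival curves, Kaplan-Meier means and ages at 75% mortality.

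**Effect size.** Within each batch, we will subtract the OP50 mean from the mean on each other food. The approximate 95% confidence interval will be that difference ± 1.96 × √(SE₁² + SE₂²), where each SE is the standard error of a mean.

**Relation to fat.** Lifespan differences will be plotted against the corresponding triglyceride differences, with intervals on both axes. All estimates will appear regardless of significance. With three diets, this comparison will be descriptive and will not show that fat causes a lifespan change.

**Decision rule.** For this project, we define a meaningful lifespan change as 5% of the OP50 mean. We will conclude that a diet alters fat without meaningfully altering lifespan only if its lifespan intervals lie wholly within ±5% in replicate batches. Where an interval includes both zero and a meaningful change, we will report the question as unresolved.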